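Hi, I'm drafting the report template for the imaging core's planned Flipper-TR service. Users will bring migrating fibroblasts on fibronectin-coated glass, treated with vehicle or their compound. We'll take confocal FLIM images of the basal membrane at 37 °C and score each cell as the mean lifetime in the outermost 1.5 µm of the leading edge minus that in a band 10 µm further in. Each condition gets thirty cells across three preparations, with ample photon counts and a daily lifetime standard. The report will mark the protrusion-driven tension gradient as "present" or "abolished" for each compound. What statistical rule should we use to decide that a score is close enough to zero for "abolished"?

Calling an effect absent requires an equivalence test, since a nonsignificant difference may only reflect noise. First, though, the test needs the score that a cell would give without protrusion-driven tension.

Ample photons make fitting noise a minor concern, while the daily standard and the within-cell subtraction handle instrument drift and uniform lifetime shifts. The subtraction does not remove differences between the two locations. Flipper-TR reports lipid packing, which depends on composition as well as tension, and the edge and inner band differ in adhesion and membrane traffic. The lamellipodium is also much thinner than a confocal section, so the edge signal includes both upper and lower membranes, whereas the inner band may contain less upper membrane and more internalized probe.

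These contributions need not vanish when protrusion stops, and their net size and sign are unknown here. A compound that eliminates protrusion-driven tension could therefore leave a positive score and be marked "present", while an opposing offset could bring a surviving gradient to zero. Vehicle cells contain both the signal and the offset, so they cannot separate them, and more cells would only estimate the mixture more precisely.

Any rule centered on zero thus carries a substantial risk of mislabeling compounds. Each preparation should instead include a reference in which protrusion is visibly arrested while the cells remain spread. Calculate the compound-minus-reference difference per preparation, giving three replicates, and require its 90% confidence interval to lie within a preset margin, for example a quarter of the vehicle-to-reference difference, provided those controls clearly separate. Report that outcome as "reduced to the protrusion-arrested level", since a compound could also alter local lipids. An interval wholly above the margin earns "present", and anything else is "inconclusive", which may be common with three preparations.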